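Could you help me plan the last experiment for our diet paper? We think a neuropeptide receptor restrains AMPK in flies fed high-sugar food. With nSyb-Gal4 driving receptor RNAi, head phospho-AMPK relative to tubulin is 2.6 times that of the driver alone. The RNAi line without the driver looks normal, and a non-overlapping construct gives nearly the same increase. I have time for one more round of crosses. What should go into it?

Bands like yours come from neurons that are both losing a receptor and expressing a hairpin. The latter can by itself push head phospho-AMPK up around two- to threefold. Your undriven flies would miss that, and both constructs could share it, so 2.6 is presently inconclusive.

Give priority to nSyb-Gal4 crossed with a luciferase hairpin of matching design, vector, landing site and background. Add two or three driven hairpins against genes you don't expect to affect AMPK, and repeat your existing genotypes. Keep them all on one batch of high-sugar food and blot them together, including total AMPK.

Luciferase over driver-only tells you the nonspecific rise. You need your own figure, since the effect is thinly documented and may differ with your diet and driver. Then test receptor RNAi directly against luciferase and give the ratio's confidence interval. If luciferase came out at 2.0, for instance, your effect would be 2.6/2.0, or 1.3-fold.

Suggest specificity only if you clearly exceed the control hairpins, and include a receptor mutant for confirmation if you can.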